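A hearing researcher would naturally assume that randomising a tone's base pitch makes listeners judge only whether it glides up or down. They still tend to call high sounds rising, so falls that reach high pitches are mislabelled.

Likewise, when people sort briefly flashed symbols by shape or by meaning, one rule may seem better processed. If it puts the hardest symbols to see in one category, its advantage probably arises because seeing nothing becomes a clue.

Each score mixes the intended property with an incidental one.

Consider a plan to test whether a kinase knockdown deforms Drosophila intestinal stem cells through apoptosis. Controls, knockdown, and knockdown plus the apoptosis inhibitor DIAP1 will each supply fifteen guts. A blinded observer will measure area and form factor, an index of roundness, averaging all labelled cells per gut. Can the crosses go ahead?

Averaging every cell lets size influence the shape comparison, much as pitch and visibility influence those judgements. Bigger stem cells are more convoluted regardless of genotype, and DIAP1 has an unexplained ability to enlarge them. A successful rescue could consequently be recorded as a failure.

The plan needs a DIAP1-only cross, without which remaining enlargement cannot be interpreted. Plot form factor against area, then compare the two DIAP1 groups where their sizes overlap. Cells above 50 µm² may serve, provided that their areas are similar across groups. Report how many qualify, and check that the conclusion survives other cutoffs.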